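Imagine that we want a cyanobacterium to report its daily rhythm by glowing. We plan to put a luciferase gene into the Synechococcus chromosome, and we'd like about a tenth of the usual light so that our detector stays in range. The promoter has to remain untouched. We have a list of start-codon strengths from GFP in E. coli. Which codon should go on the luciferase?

You may be tempted to run your finger down the list to ten percent. But consider what happens without even leaving E. coli. Put CAA at the start of plasmid-borne GFP and you detect nothing. Put it on lacZ, with all the same upstream parts, and it does better than GTG. The list describes codons in one particular construct.

A cyanobacterial chromosome lies outside that evidence, so our opening move is to ask the luciferase itself. We look about ten codons either way for in-frame ATG, GTG or TTG. We build five strains, starting with ATG, TTG, GTG, CAA and TAA, and read three sequenced clones of each at the same growth phase and time of day. If the last two glow appreciably, we suspect a second start.

Do the ratios to ATG resemble the list? Then we shortlist from it and test our choice. If they don't, we try randomizing the start, although its success here is still an open question. Either way, we keep the strain whose own light measures about a tenth.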